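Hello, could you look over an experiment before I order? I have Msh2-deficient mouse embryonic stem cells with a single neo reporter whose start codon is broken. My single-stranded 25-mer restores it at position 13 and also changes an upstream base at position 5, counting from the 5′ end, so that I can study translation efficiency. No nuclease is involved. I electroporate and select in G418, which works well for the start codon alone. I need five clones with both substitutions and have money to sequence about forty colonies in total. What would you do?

I would change the backbone before ordering. With ordinary linkages, expect only about a tenth of resistant colonies to have your upstream change. The oligo's 5′ arm seems to be severed by an endonuclease after annealing, while the centre goes on to confer resistance. To be reasonably sure of five clones, you would need to sequence eighty or ninety.

1. **Order phosphorothioates at linkages 5–6, 6–7 and 7–8.** Leave all other linkages phosphodiester. Use ordinary DNA at position 5 and a locked nucleic acid at position 13. This could bring retention to around nine in ten.

2. **Spell out those positions to the supplier.** The customary protection at the 5′ terminus will not help, because the damaging cut falls between your two changes. A block spanning 8 to 11 would probably lose the change about half the time, since the bonds next to it remain exposed. A terminal locked base or acridine raises colony numbers but barely affects retention.

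3. **Pilot it alongside the same oligo without phosphorothioates.** Plate more cells than you do for the single edit, as the additional mismatch lowers yield even in your line.

4. **Count and sequence both sets.** About ten colonies from each will give a rough p, the fraction with both substitutions. Compare resistant colonies per cell multiplied by p, rather than choosing the fuller plate.

5. **Size any further screening from p.** Choose n so that Binomial(n, p) gives at least five with 95% probability. You need seven colonies at 0.9, ten at 0.7 and sixteen at 0.5. Your protected pilot colonies may already provide all five, but keep spares.

The expected rates come from just one reporter locus, so trust your pilot over my estimates. If you later move to repair-proficient cells or add Cas9, don't assume that this design will behave the same way.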